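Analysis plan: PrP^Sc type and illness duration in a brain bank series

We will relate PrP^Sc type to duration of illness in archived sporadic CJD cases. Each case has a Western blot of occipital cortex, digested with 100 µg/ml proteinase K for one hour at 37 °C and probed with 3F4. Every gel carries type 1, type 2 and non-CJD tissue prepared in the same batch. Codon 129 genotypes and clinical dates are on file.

Types will be read directly from the existing blots. We considered whether a 19 kDa band could misrepresent a case. That concern arises when 1E4 is used after mild digestion, at 5–10 µg/ml, where type 1 and protease-sensitive abnormal PrP can both resemble type 2. Our material was stringently digested and detected with 3F4, conditions for which this artifact has not been shown. No repeat digestion across enzyme concentrations is therefore planned.

1. A gel will be accepted if its type 1 control reads 21 kDa, its type 2 control reads 19 kDa and its non-CJD lane is blank. Samples on failed gels will be rerun.
2. Two readers, unaware of the clinical history, will compare each unglycosylated band with the controls and settle disagreements jointly.
3. They will score 21 kDa as type 1 and 19 kDa as type 2. Cases showing both will be listed separately as suspected mixtures, and those showing neither will remain untyped.
4. Illness duration will be summarized by median and interquartile range for each combination of type and codon 129 genotype.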